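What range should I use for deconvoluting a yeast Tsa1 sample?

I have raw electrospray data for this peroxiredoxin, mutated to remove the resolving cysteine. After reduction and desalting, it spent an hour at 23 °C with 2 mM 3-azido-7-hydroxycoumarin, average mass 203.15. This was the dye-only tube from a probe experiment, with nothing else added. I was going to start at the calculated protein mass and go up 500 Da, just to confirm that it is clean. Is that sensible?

Extend the range about 100 Da below the parent, and search for both −32.06 Da and +175.14 Da. These correspond to sulfur loss and a sulfenamide adduct, whose shift is your dye's mass minus nitrogen (203.15 − 28.01). The tube may not be clean, since millimolar azidocoumarin can modify such a reactive cysteine in one hour at room temperature, even without click reagents. Your proposed range would exclude the lighter product entirely. Precedent is slim and does not predict peak heights, so verify that vehicle-treated and thiol-blocked Tsa1 lack both peaks.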